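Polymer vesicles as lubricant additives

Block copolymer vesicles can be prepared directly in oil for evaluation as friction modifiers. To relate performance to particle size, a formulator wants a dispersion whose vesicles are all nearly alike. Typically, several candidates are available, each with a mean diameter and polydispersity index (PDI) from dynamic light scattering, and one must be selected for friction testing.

Select the dispersion using transmission electron microscopy and small-angle X-ray scattering. Inspect each candidate's images for mixed morphologies, then fit its scattering curve with a vesicle model, allowing for instrumental smearing. Prefer the pure vesicle sample with the lowest ratio of radius standard deviation to mean radius.

A PDI under 0.1 cannot justify the choice. Light scattering understates small particles and is sensitive to aggregates, so the broader of two dispersions can return the lower index. Until the further measurements exist, leave similar candidates unranked and avoid quoting √PDI as a width.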